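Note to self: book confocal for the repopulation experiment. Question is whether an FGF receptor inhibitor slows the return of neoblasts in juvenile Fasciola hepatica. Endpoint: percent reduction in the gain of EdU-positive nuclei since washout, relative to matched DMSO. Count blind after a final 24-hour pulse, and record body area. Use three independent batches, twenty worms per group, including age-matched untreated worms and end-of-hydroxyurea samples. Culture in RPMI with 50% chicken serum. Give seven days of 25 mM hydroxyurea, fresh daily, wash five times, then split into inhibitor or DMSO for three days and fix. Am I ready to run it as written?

The endpoint divides by the gain in EdU-positive nuclei in the DMSO group, so it only has meaning if those worms recover appreciably within three days of washout. Nothing in the note shows that they do. Hydroxyurea stalls DNA synthesis, and a short exposure is often reversible, but a week at 25 mM could kill the cycling cells or leave them durably arrested. Since the final pulse starts just 48 hours after washout, even a delayed recovery could be missed. Both arms would then sit near baseline, and percent reduction would be a ratio of noise, whatever FGF signalling does.

The other concerns are largely covered. Five washes should clear a small, water-soluble drug, and daily replacement deals with its instability. Chicken serum at 50% supports growth and proliferation, blind counting limits bias, and body area helps to distinguish fewer labelled cells from smaller worms. Three independent batches provide real replication. The untreated worms will show that labelling works, and the end-of-hydroxyurea samples, given the same pulse, will show the depth of suppression. Those controls would explain a failure to recover, but only after all three batches and the confocal time had been spent.

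Some neoblasts may well survive and rebound, so there are no grounds for declaring the regimen unworkable or substituting a guessed one. The uncertainty does, however, concern the one quantity the whole comparison depends on, and a small group of worms can settle it in about two weeks.

Hold the full booking and first run one inhibitor-free pilot, comparing EdU counts at the end of hydroxyurea with those after three and six days in DMSO, alongside untreated worms. If day three shows a gain well beyond worm-to-worm scatter, run the experiment as written. If recovery appears only by day six, extend both arms to that point. If it does not appear, shorten the hydroxyurea exposure until suppression is followed by a clear rebound before adding the inhibitor.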